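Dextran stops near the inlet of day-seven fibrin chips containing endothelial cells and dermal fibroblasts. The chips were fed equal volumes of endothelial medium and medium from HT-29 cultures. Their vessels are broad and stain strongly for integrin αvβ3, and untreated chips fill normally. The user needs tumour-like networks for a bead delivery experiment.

The likely cause is excess tumour medium. Half or more strengthens marker staining but distorts vessels enough to disrupt flow. Reseed, and feed one-third from 48 hours. Judge the dose by dextran crossing on day seven, going lower if blockage persists or gels detach, since this limit is approximate and may vary between lines.

Remove supplemental VEGF and FGF from treated and control chips after 24 hours, the schedule underlying this dose. Also test leaving them in, with and without tumour medium, because unconditioned networks can perfuse under continued supplementation.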